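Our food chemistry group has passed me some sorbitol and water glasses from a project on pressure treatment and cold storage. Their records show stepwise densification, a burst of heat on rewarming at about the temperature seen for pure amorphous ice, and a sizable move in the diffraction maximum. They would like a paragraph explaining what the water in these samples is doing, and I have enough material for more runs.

I can't claim two phases yet, since a compressed glass that merely regains mobility can do all this. I'll pressure-anneal a portion, heat just through the exotherm, anneal, cool, and reheat, running concentrated sorbitol alongside.

Does the dense state have its own lower glass transition? That would support polyamorphism. If it has vanished and both runs share the concentrate's large step, I'll report relaxation. A big step on reheating alone won't tell me.

Evidence across labs is mixed, and LiCl temperatures may not transfer, so I'll test several concentrations and check whether diffraction during warming agrees.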